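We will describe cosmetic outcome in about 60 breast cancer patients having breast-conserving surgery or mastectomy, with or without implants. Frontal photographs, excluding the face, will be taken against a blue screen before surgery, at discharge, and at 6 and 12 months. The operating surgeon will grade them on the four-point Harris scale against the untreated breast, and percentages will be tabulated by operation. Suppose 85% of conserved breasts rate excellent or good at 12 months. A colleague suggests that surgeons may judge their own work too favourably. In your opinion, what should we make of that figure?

The figure passes through a backdrop, a camera and a grader, and each could contribute something. The blue screen can cast colour onto skin or shift automatic white balance, muting redness and pigmentation. However, both breasts share the frame, so this largely cancels, and shape is unaffected. The frontal view can hide lower-pole and lateral defects, but this should affect only a minority of grades. Excluding the face protects privacy without reliably concealing the case from a surgeon who recognises the breast and scar.

Grading is the larger concern. The boundary between good and fair separates a slight difference from an obvious one, which is a matter of judgement. The operator knows how difficult the excision was and may read "good considering the tumour" as "good". Comparison with the untreated breast does not cancel that leniency. If roughly 35 patients have conservation, 85% represents about 30, and moving just four borderline cases to fair gives 74%. A shift of that size is quite plausible. Bringing the figure below half would take about 13 downgrades, which is much less likely.

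The colleague's concern therefore holds for the percentage, although most conserved breasts probably do look good. The result should be reported as "85% rated excellent or good by the operating surgeon at 12 months" and treated as probably optimistic. Independent grading might give roughly 70–80%, but the actual gap needs measuring. Having uninvolved assessors regrade the existing photographs would establish it, and their figure should be the main result.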